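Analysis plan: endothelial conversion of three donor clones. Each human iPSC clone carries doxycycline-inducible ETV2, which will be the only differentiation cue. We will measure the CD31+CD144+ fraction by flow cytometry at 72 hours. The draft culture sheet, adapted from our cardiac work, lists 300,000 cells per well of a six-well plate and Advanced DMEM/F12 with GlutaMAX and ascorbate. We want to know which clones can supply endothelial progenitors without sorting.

Running the draft would make good clones look poor, because Advanced DMEM/F12 can leave about two thirds of cells unconverted. It contains insulin, which lowers purity, although that is not the whole explanation. We will instead seed 2 million cells per well, confirm near confluence the next day, rinse, and give plain, insulin-free DMEM/F12 with 1 µg/mL doxycycline daily for three days. Responsive clones should exceed about 95% purity, with fewer cells harvested than plated. Since clones may differ, we will test 1, 2 and 3 million cells per well in three independent runs before rejecting any.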